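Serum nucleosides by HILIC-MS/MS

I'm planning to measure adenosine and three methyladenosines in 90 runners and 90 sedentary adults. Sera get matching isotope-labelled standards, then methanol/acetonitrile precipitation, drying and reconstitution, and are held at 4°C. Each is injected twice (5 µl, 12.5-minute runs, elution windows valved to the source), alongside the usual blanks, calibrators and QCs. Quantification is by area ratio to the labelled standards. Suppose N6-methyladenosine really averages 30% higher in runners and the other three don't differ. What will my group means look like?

Let's start with what the detector sees: ions of a chosen precursor and fragment mass arriving at a particular time. We have 360 sample injections at 12.5 minutes each, so 75 hours before blanks and QCs. Sensitivity could easily drift by tens of percent over that time. But each analyte arrives with its labelled partner, and both peaks rise or fall together. To invent or erase our effect, the ratio itself would have to shift by roughly a quarter, in step with group membership. That is very unlikely, and losses in the chilled vials are shared with the label too. Retention drift could push a peak outside its valve window, but we'd see the standard clipped or missing as well.

What else could give the N6-methyladenosine signal? Its isomer 1-methyladenosine shares the 282 to 150 transition, but it is positively charged and normally elutes well apart on HILIC. It can also rearrange into N6-methyladenosine, adding a background to both groups. To shrink 30% to 15%, we'd need that background to equal the true sedentary concentration. The rearrangement is favoured by alkali and heat, so gentle drying and cold storage in mostly organic solvent should leave us well short of that.

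Now suppose runners didn't differ at all. We'd see raw areas wander over the days while the ratios stayed level, and any small rearrangement would affect both groups alike. Nothing here would selectively raise one analyte in runners.

So we should expect your runners' mean N6-methyladenosine to be about 1.3 times the sedentary mean, with adenosine and the other two methyladenosines matching between groups within sampling scatter. Adenosine will probably be the noisiest, because blood makes and consumes it during clotting.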